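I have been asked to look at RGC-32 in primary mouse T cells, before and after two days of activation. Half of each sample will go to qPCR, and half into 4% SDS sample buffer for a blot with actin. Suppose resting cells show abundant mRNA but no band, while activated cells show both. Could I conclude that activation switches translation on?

That argument treats what I can extract as everything the cell contains. If some of a target never reaches the assay, the sample with least of it drops out of sight first, and a graded difference looks like a switch. Resting cells might be making RGC-32 all along while I describe their message as silent. Actin could vouch only for its own recovery.

There is a specific reason for suspicion. In B cell lines, 4% SDS alone can miss RGC-32 that becomes visible with 300 mM NaCl. The evidence is qualitative and the proposed ionic mechanism untested, so I can't assume that T cells behave alike.

Before any translation experiments, I'll split resting cells, activated cells and a known expresser into equal pellets, lyse with and without 300 mM NaCl, and blot equal cell equivalents together. A reproducible new band, confirmed by knockdown, would mean that resting cells make some protein, and that studies of synthesis and decay need the salted buffer. If salt changes nothing, I'll keep the standard buffer and write "undetectable under the conditions tested".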